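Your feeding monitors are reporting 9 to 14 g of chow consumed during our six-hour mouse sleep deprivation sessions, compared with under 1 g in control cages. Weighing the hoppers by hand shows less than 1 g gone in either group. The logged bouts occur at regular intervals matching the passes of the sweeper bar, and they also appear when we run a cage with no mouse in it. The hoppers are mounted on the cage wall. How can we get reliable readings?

The sweeper is almost certainly shaking the hoppers, and the software is counting those jolts as meals. Mount each hopper on a separate stand, clear of the wall and bar, with slack in its cable. Putting the sweeper cage on damping pads should help too.

Recalibrate, then run an empty cage for six hours, aiming for less than 0.05 g logged. If bouts persist, run the motor with the bar disconnected. Continued bouts suggest motor vibration or electrical pickup, so separate the cables and power supplies.

If remounting isn't possible, use stable hopper weights between passes, or pause the bar briefly each hour for a reading. Treat controls identically and verify against hand weights, allowing for spillage.

For completed sessions, use your hand weights and discard the bout data.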